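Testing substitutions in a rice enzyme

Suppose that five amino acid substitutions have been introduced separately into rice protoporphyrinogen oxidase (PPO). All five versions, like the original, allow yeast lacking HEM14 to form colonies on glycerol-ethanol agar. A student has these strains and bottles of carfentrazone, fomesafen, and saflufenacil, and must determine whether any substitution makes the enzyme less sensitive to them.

Colonies indicate resistance only on plates that suppress wild type, and one lightly dosed medium may suppress nothing. First titrate each herbicide against wild type in twofold steps at pH 3 and pH 6, expecting to need hundreds of times the enzyme IC50. Saflufenacil favors acid, so begin around 500 µM at pH 3. Carfentrazone weakens there, so begin around 100 µM at pH 6–7. These values are provisional. Compare mutants wherever your own wild type barely grows. If it survives everywhere, as it may with the potent inhibitor fomesafen, assay enzymes or plants instead.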